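Stem cell biologists might reasonably suppose that an inhibitor ineffective at high doses targets something dispensable. Yet drugs that lower interferon signalling can fail in albumin medium while impairing expansion in polymer medium, possibly because cytokines in the former substitute for the signal.

Likewise, impaired mice can hang normally from a cage lid, probably by recruiting their tails and hind paws, yet fall from a thin rod. Both tests appear to leave a workaround that disguises the defect.

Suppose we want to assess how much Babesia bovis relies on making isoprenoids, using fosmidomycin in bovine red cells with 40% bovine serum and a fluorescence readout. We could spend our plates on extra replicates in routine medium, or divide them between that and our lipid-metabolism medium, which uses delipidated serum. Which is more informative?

Serum could be this parasite's cage lid, offering ready-made lipids when synthesis fails. Replication would then only sharpen an underestimate of its reliance. That is unproven here, but in Plasmodium falciparum even 10% human plasma blunts the drug, probably through salvaged geranylgeraniol, and delipidation lowers the IC50 roughly threefold. Use both media.

1. Split one serum lot, then delipidate and dialyse half.
2. Supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, and confirm growth.
3. Run paired curves, initially centring the delipidated series threefold lower.
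4. Report both IC50s, treating neither delipidated serum nor lipid-rich albumin as free of salvageable lipid.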